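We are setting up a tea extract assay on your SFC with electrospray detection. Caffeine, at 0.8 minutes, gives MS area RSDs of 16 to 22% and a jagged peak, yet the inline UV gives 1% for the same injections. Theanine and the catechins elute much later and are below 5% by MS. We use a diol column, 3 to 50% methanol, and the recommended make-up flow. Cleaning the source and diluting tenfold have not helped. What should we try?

Try starting the gradient at about 10% methanol. The 1% UV result clears the injector and column, and caffeine elutes in so much CO2 that the spray is probably pulsing, which can happen even at the recommended make-up flow. The later compounds get plenty of methanol from the gradient and should tolerate the higher start.

The best start depends on the column and interface, so compare six injections at 10% with six at 3%, looking for a smooth peak and an RSD below 5%. Caffeine will elute earlier, so check that it still clears the solvent front and its neighbours. If it doesn't, try 5 to 8%.

If that isn't enough, raise the methanol make-up in steps of 0.1 to 0.2 mL/min, with six injections at each, and keep the lowest flow that meets the same target.

If it stays jagged, check for make-up pump pulsation and unstable back pressure, and confirm you have 12 to 15 points across this narrow peak. Carbon-13 labelled caffeine should correct much of the remaining variation, or you can simply quantify caffeine by UV at 273 nm, provided it is resolved.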